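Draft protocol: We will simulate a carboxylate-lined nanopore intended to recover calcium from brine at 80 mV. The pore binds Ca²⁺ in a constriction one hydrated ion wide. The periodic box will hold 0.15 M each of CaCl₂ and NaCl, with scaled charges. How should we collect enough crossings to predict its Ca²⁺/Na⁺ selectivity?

Comments: The feed will not run out, since periodic boundaries recycle the ions. The delicate choice is how to accelerate a contest in which one entrant may block the other. Extra driving force can overwhelm such blocking and so change who gets through.

Your bound Ca²⁺ may exclude Na⁺ as it does in the calcium channel CaV1. In simulations of that channel, strong selectivity at 100 mV disappears by 200 mV, probably because the block weakens or is bypassed. Your threshold is unknown, but raising the field could make a useful pore look worthless. A ratio should be trusted only at the voltage that produced it.

1. Set the effective voltage, which is scaling factor times field times box height, to 80 mV.
2. Gain crossings through longer runs and replicates, and report counting intervals.
3. Compare Na⁺ conductance with and without Ca²⁺ to test for block.
4. Keep any higher-voltage series separate, and compare pore designs only at matched effective voltage.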